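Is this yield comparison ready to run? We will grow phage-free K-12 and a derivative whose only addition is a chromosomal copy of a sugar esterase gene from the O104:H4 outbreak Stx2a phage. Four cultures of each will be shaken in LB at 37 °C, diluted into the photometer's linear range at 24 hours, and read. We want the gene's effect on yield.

Best answer: People will warn that dense cultures read falsely low, but your dilution handles that. More interesting is the lone endpoint on a strain with phage DNA, because cells that grow and then burst can pass for poor growers. K-12 carrying that entire prophage can grow normally in LB and then drop to around 10-30% of its parent's final density, apparently by spontaneous induction.

For that to happen, the phage's control and lysis machinery has to be in the cell. You have added a single esterase gene, so there is no Stx2a prophage to induce. Go ahead, blank against LB, correct for dilution, and report the yield ratio with its confidence interval.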